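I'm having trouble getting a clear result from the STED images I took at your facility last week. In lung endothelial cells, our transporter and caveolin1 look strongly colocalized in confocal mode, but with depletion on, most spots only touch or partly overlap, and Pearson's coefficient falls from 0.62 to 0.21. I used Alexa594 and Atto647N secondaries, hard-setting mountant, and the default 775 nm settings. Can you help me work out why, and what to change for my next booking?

Most likely STED is correctly resolving neighboring structures that confocal blurs together, so your transporter may sit beside caveolae. Pearson's normally falls as resolution improves.

Check two other contributors:

- Low counts also reduce Pearson's. If spots look grainy, lower depletion power and increase line accumulation, using 20 nm pixels.
- Channel offset is less likely with one depletion beam. If pairs all shift the same way, ask us to check alignment and acquire sequentially by line.

Next time, bring caveolin1 labeled with both secondary colors to show the best achievable overlap, ideally with all samples in non-hardening mountant to avoid flattening. If that control overlaps well, the separation is probably real. Meanwhile, compare nearest-neighbor distances in your existing images with randomized positions to test for proximity. A transporter in clathrin-coated pits could pass that test too, since they often adjoin caveolae, so before calling it caveolar, add clathrin as a third color and check that the association persists away from it.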